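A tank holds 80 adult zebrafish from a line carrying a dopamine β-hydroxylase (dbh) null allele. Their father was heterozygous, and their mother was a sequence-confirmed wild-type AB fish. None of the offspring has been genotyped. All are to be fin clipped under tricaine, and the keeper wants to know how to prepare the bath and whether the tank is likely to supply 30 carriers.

Both answers follow from the alleles that the parents could pass on.

1. Identify which genotype would affect the bath. Adult dbh−/− fish often die after the routine 0.16 mg/ml tricaine but survive 0.08 mg/ml, according to one laboratory's experience. An ungenotyped group that might include them, such as the offspring of two carriers, needs the half dose starting with its first fish.

2. Calculate the chance of that genotype. If the father transmits the null allele with probability a and the mother with probability b, the homozygous mutant fraction is ab. Here a = 1/2 and, because the mother is wild type, b = 0. The cross produces no homozygous mutants.

3. Calculate the carrier fraction. It is a(1 − b) + b(1 − a) = 1/2. The remaining half are wild type.

4. Choose the concentration. Wild-type fish take the routine dose, and no problem has been reported for heterozygotes. The usual 0.16 mg/ml is therefore right. Halving it would slow induction with no sensitive fish to protect.

5. Work out the dilution. The drug in the bath all comes from the stock, so stock volume equals target concentration times bath volume divided by stock concentration. For 200 ml made from buffered 4 mg/ml stock, this is 0.16 × 200 / 4 = 8 ml, added to 192 ml of system water.

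6. Predict the yield. Each fish inherits independently, so the carrier count is binomial, with mean 80 × 1/2 = 40 and standard deviation √(80 × 1/2 × 1/2), or about 4.5. The target of 30 lies more than two standard deviations below the mean, making a shortfall unlikely.

7. Proceed normally. Anesthetize each fish until it loses equilibrium and ignores a gentle pinch while still breathing regularly. Clip it, watch it recover in fresh system water, and house it identifiably until the PCR is read.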